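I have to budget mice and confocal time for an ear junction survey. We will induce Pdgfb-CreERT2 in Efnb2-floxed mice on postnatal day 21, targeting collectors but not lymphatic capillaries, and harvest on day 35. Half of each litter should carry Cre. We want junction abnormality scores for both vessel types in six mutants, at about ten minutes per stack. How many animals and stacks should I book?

The count depends on what serves as normal. It would be cheap to use each mutant's spared segments, but those feed straight into the targeted ones. A reference that depends on the damaged part can change along with it. If I calibrated on mutant capillaries, their abnormality would score as zero by definition, and I'd report a defect confined to collectors.

In fact, this deletion leaves the unrecombined capillaries with disorganized buttons by day 35, with no additional stress, probably because lymph clears poorly. So both segments need a baseline from other animals.

I'll add six Cre-negative littermates, given the same tamoxifen. Four collector and four capillary stacks from each of twelve mice make 96 stacks, or sixteen hours. That is a starting allocation, since nobody knows what fraction of buttons is affected, and I'll revisit it once I see the variation between mice. Collector junctions will be classed as linear, thick or reticular, jagged, or discontinuous. Buttons will be scored for length, spacing and orientation against littermate capillaries, with the mouse as the replicate.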